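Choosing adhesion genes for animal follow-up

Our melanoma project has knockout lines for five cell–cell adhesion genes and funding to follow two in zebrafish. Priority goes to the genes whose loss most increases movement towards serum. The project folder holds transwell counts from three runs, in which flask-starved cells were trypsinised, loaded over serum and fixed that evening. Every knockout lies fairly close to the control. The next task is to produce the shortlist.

Repeat the assay before ranking anything. Newly trypsinised controls lack junctions and may migrate like knockouts, so these counts could eliminate your best candidate.

1. Wash cells into medium without serum, insulin or IGF1, because these can suppress junction formation.
2. Load 40,000 cells in 150 µL per 6.5 mm insert with 8 µm pores. Cells must touch to build junctions.
3. Starve them on the insert for 12 hours over 600 µL of serum-free medium. This is the decisive step, since it lets contacts form before any attractant arrives.
4. Fix spare inserts to check early crossing and α-catenin at control cell borders. Without visible junctions, a negative result cannot exclude a gene.
5. Transfer the rest gently over 10% serum, keeping the top serum-free, so the gradient meets an intact layer. Fix after 6 hours, or 10–24 for slow lines.
6. Rank genes by knockout count divided by same-run control count, which limits day-to-day variation.

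This behaviour is established only for NECTIN1. For other genes, check whether sparse or unsettled controls, starved equally long, approach the knockout.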